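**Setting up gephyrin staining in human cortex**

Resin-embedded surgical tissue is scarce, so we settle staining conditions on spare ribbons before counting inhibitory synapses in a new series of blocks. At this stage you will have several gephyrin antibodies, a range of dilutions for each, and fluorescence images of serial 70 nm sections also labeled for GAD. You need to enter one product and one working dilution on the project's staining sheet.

1. Confirm that each stack contains at least three aligned, consecutive sections and that the GAD antibody is validated. One reliable reference is usually enough for screening.

2. Transform every channel with p = Φ((intensity − mean)/SD), where Φ is the standard normal cumulative distribution. Use the image's own statistics, so that foreground is judged relative to that stain.

3. Multiply the probabilities within 0.2 × 0.2 µm patches and demand signal in two neighboring sections. This rejects specks. Single-section detection often blurs rankings, so keep it for sparse targets or poor alignment.

4. Combine gephyrin and GAD probabilities within 0.6 µm, since they occupy opposite sides of the synapse. Colocalized markers take 0.2 µm. Begin with a 0.9 threshold, examine a small area, and hold the cutoff constant so counts remain comparable.

5. Divide the synapse count by volume to get density, and by the gephyrin punctum count to get synaptic fraction. These answer different questions.

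6. **Set the dilution by density.** This step matters most. A validated antibody diluted a hundredfold may lose half to nearly nine tenths of its detected synapses with little change in fraction, because its other puncta fade too. Sacrifice density only for a large improvement in fraction.

7. **Select the product by fraction,** letting density decide close calls. Fraction depends relatively little on concentration, which makes it the fairer comparison. Concentrated supernatants may still need diluting and retesting.

8. Inspect for artifacts. Erratic punctum volumes suggest aggregates, and a fraction over one signals split puncta. Densities far above 0.15 per µm³ suggest nonspecific binding, although that inhibitory benchmark comes from rodents.

9. Chart both measures against dilution, because the expected pattern rests on limited mouse evidence and may fail for poor antibodies. Assess cross-reactivity separately, since fraction cannot exclude it and also reflects real extrasynaptic gephyrin.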